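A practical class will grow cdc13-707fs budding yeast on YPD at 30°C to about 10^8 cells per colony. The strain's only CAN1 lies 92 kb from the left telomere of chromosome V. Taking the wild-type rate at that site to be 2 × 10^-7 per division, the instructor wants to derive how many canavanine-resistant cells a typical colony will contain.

Begin with the rate μ. In this mutant at 30°C, exposed single-stranded DNA raises mutation out to about 70 kb along the arm, even though growth is normal. Just beyond 90 kb the rate is that of wild type. This reporter is at 92 kb, so the wild-type value applies directly.

As a colony grows from n cells to n + dn, it acquires about μ dn mutations. Each leaves N/n descendants when the colony reaches its final size N. That interval therefore contributes μN dn/n resistant cells.

In a typical colony, mutations begin appearing when n is near 1/μ. Adding the contributions from there to N gives μN ln(Nμ) resistant cells. Dividing by N gives the frequency f, and rearranging yields the usual relation μ = f/ln(Nμ).

Here Nμ is 20, and ln 20 is about 3, so a typical colony holds about 60 resistant cells. The instructor should plan on roughly 30 resistant colonies per plate when students spread half of each suspension.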